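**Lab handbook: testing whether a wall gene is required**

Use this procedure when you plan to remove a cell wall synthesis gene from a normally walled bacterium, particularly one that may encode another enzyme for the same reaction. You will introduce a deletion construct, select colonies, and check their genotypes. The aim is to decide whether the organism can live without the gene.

Most people would select on everyday agar and read persistent failure as essentiality. That gives the wrong answer for *murG* in walled *Kitasatospora viridifaciens*. Maltose-yeast extract medium (MYM) produces no deletions, but high-sucrose L-phase medium (LPMA) produces mutants that go on to sporulate normally on MYM. The benefit might not extend to your target, so compare the two conditions.

1. Share a single transformation between everyday agar and LPMA, both with selection, so that only the medium differs. Keep the horse serum in LPMA, in case it contributes.
2. Handle a dispensable gene knockout the same way, to distinguish a technical failure from a problem specific to your gene.
3. Count PCR-verified deletions per colony tested on each medium, since colony numbers alone include cells that retain the gene.
4. Purify LPMA candidates on LPMA until sensitive PCR shows the intact gene is gone. Moving earlier could lose them.
5. Grow mutant and parent on everyday agar, to test growth separately from recovery.

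Finish this comparison before assigning essentiality, and construct the mutant on the medium that gives verified deletions.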